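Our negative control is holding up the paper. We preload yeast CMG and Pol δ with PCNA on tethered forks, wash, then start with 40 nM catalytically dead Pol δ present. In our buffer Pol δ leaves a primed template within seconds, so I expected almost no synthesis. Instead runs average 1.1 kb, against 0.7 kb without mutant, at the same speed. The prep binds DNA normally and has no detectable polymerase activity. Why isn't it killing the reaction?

Most likely Pol δ stays bound much longer at your fork than on a primed template. Reaching 0.7 kb after washing already suggests retention. A mutant that takes over only after Pol δ leaves can't shorten runs, because they would have ended anyway. It may even lengthen them by binding and stabilizing the helicase, though that's uncertain for CMG. I'd run three checks:

1. Omit dNTPs, keeping ATP and mutant. If runs persist, you may be scoring CMG unwinding, so confirm synthesis with labelled nucleotides.
2. Add mutant before wild type. Inhibition only in that order supports retention and gives you your negative control. Otherwise, preload mutant alone.
3. Compare 40 nM active Pol δ and matched storage buffer, since glycerol or salt could explain the longer runs. Equal gains with either polymerase suggest noncatalytic stabilization, while shorter runs with dead than active suggest exchange.

If the increase survives, the mutant could also be coating exposed single strands, which RPA should mimic. Titrate it and report that separately from the control.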